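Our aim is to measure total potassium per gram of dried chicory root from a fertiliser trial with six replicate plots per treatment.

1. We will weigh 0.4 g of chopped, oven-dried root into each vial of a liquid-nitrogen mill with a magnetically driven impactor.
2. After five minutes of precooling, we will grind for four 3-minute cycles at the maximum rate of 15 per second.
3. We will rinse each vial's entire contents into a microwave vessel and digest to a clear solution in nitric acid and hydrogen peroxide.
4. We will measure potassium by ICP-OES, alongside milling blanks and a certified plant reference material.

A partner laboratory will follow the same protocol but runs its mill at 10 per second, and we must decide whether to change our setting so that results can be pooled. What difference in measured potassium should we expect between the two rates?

The two rates may give powders of different fineness, and I would not assume which will be finer. What matters is whether particle size has any way to change the potassium result. It would if you sieved the powder or scooped out a portion, since coarse and fine fractions can differ in composition. It could also matter in a brief, mild extraction that left the centres of large particles untouched.

Here, though, the 0.4 g is weighed before milling, the entire contents of the vial are rinsed into the vessel, and digestion continues to a clear solution. All the potassium in that portion therefore reaches the digest whatever the particle size. Cold grinding cannot drive potassium off, and impactor wear should add a negligible amount, which your milling blanks already check. The certified reference material covers calibration differences between the laboratories.

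I expect no meaningful difference between 10 and 15 per second beyond ordinary sampling and analytical scatter. Keep your setting and pool the results as planned.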